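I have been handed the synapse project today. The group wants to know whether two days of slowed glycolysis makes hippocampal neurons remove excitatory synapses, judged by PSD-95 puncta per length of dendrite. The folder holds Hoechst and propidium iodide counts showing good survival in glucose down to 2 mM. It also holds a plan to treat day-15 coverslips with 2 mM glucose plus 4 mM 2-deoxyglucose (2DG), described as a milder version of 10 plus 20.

Dying neurons lose puncta too, so I can only interpret this as remodeling if the treatment spares the cells. Do I know that? None of those survival wells contained 2DG, and 2 mM glucose may stop being enough once it has a competitor. Nor can I call the plan milder. At one to two, death tends to climb as glucose drops, despite the smaller drug dose.

My default will be 10/20 mM. Before using any antibody, I will run it beside 5/10 and 2/4 for 48 hours. Each gets a glucose-only well and a glucose-matched control with mannitol standing in for 2DG. I will calculate propidium iodide-positive over Hoechst-positive nuclei across independent platings, since there is too little evidence for me to borrow a threshold.

I want no added death, including a day past my endpoint. If I see some, I will increase glucose. I also need NADH/NAD+ to drop after a couple of hours in the medium I pick. Only then will I count synapses, keeping density and volume unchanged.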